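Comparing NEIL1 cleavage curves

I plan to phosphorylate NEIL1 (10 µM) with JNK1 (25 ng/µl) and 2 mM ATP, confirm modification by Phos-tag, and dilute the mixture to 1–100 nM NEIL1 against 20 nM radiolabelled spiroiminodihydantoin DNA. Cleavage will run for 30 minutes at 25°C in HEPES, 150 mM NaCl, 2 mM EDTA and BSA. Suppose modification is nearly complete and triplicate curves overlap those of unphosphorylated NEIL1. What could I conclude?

NEIL1 removes spiroiminodihydantoin and cuts the backbone at the resulting abasic site, so the cleaved fraction reports both steps together. Titrating from well below to above the DNA concentration should reveal a substantial activity change as a shift in the rising part of the curve.

JNK1 does travel into the assay, but the 100- to 10,000-fold dilution leaves at most 0.25 ng/µl, roughly 5 nM, with 20 µM ATP. It is a protein kinase with no DNA-cleaving activity, NEIL1 outnumbers it by roughly twenty to one, and 2 mM EDTA chelates the carried-over magnesium it needs. To hide a real effect, it would also have to cancel that effect across the whole titration, which is implausible.

You could conclude that JNK1 phosphorylation has no detectable effect on NEIL1's cleavage of this substrate under these conditions. Nearly complete modification means that leftover unphosphorylated enzyme cannot reasonably account for the overlap. The conclusion applies to product formed in 30 minutes, which is the quantity you measured, rather than to individual rate constants.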